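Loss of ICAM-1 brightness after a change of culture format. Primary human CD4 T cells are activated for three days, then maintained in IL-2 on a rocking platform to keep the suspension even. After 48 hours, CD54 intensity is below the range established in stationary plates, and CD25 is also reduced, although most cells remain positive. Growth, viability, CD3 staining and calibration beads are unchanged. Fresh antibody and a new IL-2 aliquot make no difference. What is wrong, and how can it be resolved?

The rocking itself is the likeliest cause. Even gentle agitation can lower CD54 and CD25 on already activated CD4 T cells, despite added IL-2 and unchanged growth or CD3. These cells cluster through LFA-1 and ICAM-1, and losing that contact and locally shared cytokines may be why. Return the cultures to stationary plates, and resuspend them only for feeding or sampling.

The effect varies between labs and culture systems, so confirm it in yours. Split one day 3 culture into rocked and stationary arms in identical vessels, at 0.5 to 1 million cells per mL with the same IL-2 dose (typically 50 to 100 IU/mL). Include a third arm that is rocked for 24 hours and then left still. Photograph the wells before pipetting, and stain equal cell numbers together at 48 hours.

Read the results against these causes, likeliest first:

1. Rocking lowers the activation baseline. Expect dimmer cells and fewer aggregates in the rocked arm, and look for recovery once the motion stops. If recovery is incomplete, allow another day or start with fresh blasts kept stationary throughout.
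2. The vessel or feeding changed along with the format. Wider wells can reduce contact even without motion. If both arms are dim, compare them with the original plates, then restore the original cells per unit area, medium depth and feeding schedule. Check that the activating stimulus is removed in the same way, since carryover keeps both markers high.
3. The stationary reference is inflated by aggregates. Unchanged CD3 makes this less likely, but if the gap closes after gentle dissociation in buffer with 2 mM EDTA and singlet gating, revise the reference range.

If mixing is essential, try a slower speed or brief intermittent rocking, or give the cells a stationary final 24 to 48 hours. Failing that, establish a separate range for rocked cultures, provided they perform normally in your downstream assay, and compare treated cells with untreated cells rocked alongside them. Compare median fluorescence at the same time after activation, because both markers decline as blasts rest and percent positive will hide much of the change.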